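When does "nothing there" only mean "not yet"?

Blood-brain barrier cells grown from mouse stem cells take about a week to seal into a tight sheet, for unknown reasons. Tested after two days, as many human versions are, perfectly capable cultures look leaky.

Tobacco relatives given genes for the bioplastic PHB can contain no detectable polymer at days three to five, when fluorescent reporters peak, probably because it accumulates slowly. Both cases borrow a deadline from something faster.

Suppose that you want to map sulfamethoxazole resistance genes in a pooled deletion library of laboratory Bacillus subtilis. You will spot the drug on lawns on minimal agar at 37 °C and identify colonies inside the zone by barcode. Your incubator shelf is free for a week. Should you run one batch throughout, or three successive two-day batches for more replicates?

Here too, a fast process could set the clock for a slow one.

| System | Sets the deadline | Needs longer | False verdict |
|---|---|---|---|
| Barrier | Human cells | Mouse cells | Cannot seal |
| Leaf | Reporter | Polymer | Inactive construct |
| Plate | Lawn | Partly inhibited mutants, perhaps | No resistance |

Short batches could all miss the same genes, and their agreement would look reassuring.

Run the single batch. In E. coli, sulfonamide-resistant colonies can take about a week to appear, although two days suffices for other drug classes. A similar lag in Bacillus is a suspicion, so photograph library and parent-only plates daily for at least seven days. Score when the library's excess of colonies levels off, finding more shelf time if it is still rising. Until then, record empty zones as inconclusive.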